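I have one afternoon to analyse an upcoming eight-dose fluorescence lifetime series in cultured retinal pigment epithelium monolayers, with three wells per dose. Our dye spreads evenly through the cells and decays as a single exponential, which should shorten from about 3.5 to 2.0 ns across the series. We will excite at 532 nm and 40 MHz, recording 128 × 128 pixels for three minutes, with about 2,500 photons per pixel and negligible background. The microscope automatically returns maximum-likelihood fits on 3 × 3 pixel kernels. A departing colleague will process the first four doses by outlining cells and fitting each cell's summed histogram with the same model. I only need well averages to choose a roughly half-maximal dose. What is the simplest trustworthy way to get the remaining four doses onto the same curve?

The automatic fits are the easy route, so what we need to know is whether they could disagree with our colleague's cell fits enough to put a step between doses four and five.

Low counts can bias lifetimes, but each kernel holds about 9 × 2,500 = 22,500 photons. That is ample for a maximum-likelihood fit of one exponential, with an ideal relative error of 1/√22,500, or about 0.7%. Overlapping kernels would be correlated, but our replicates are wells, so that costs us nothing.

We might also worry about weighting, since a summed histogram favours bright pixels while a map average counts pixels equally. That matters when brightness and lifetime vary together. Here the dye is evenly spread and has a single decay, so both methods estimate the same quantity. Melanin or lipofuscin could spoil that agreement in pigment epithelium excited at 532 nm, but appreciable pigment emission would contradict our negligible background. A monolayer also leaves little empty space for outlining to exclude.

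Could the photon timing mislead us? We collect 128 × 128 × 2,500, or about 41 million photons, in 180 seconds, which is about 230,000 per second. Dividing by 40 million pulses per second gives 0.6% per pulse, too little for meaningful pile-up. The pulses are 1/(40 MHz) = 25 ns apart, or 25/3.5 ≈ 7 of our longest lifetimes, so the decay is essentially complete. Both analyses would inherit those effects anyway.

None of these differences comes close to the expected change of 3.5 − 2.0 = 1.5 ns. We should average the automatic lifetimes within each remaining well, plot those means alongside our colleague's well averages, and fit one dose–response curve to pick the half-maximal dose. We can be quite confident that the methods will agree to within a few hundredths of a nanosecond, with no outlining needed that afternoon.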